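Sorting with the antibody ACSA-2 is meant to deliver astrocytes from mouse brain for sequencing. Collecting everything above background also delivers neuronal and blood vessel RNA, possibly because astrocyte membrane sticks to other material. Gates against immune cells and oligodendrocytes leave it in. A selection rule can thus be satisfied by things its designers never considered.

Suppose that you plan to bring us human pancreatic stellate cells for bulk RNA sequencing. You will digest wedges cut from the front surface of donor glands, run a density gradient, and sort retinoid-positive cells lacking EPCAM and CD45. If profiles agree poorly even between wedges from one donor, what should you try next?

We would start with the gate, because one positive signal and two exclusions admit any unlisted cell that shares the signal. Retinoid corresponds to ACSA-2, and your exclusions cover epithelium and leukocytes. Neither should be expected to remove the mesothelium covering that surface. If it gets through, its genes will be reported as stellate genes, and its varying share as stellate variation. Astrocyte users can keep only the brightest events, but brightness isn't known to separate these cells.

Mouse preparations can be roughly one-third mesothelial while passing retinoid, EPCAM and CD45 checks. That estimate is thin, and for human tissue it is only grounds to test. Look for the mesothelial transcripts MSLN and UPK1B against fibroblast DPT, and stain an aliquot for GPM6A, confirming on a section that it labels human mesothelium. For mice we add SCA1 selection, but SCA1 has no direct human ortholog. If mesothelium is present, pilot a replacement gate with us, and accept it only if MSLN and UPK1B drop sharply while DPT remains.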